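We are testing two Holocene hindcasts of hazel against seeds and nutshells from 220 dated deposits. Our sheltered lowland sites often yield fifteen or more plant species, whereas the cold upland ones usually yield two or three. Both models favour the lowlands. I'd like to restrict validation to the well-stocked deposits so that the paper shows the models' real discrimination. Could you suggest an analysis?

Your short species lists come from the uplands, just where both models predict little hazel. Upland deposits without hazel currently count as true negatives, and those with it count as misses. Excluding them leaves mainly lowland absences, which count as false positives. Expect lower specificity, probably lower TSS and AUC, and higher sensitivity. Precision may also improve merely because hazel occurs in more of the remaining deposits. There is too little evidence to say how large these shifts will be, so measure them.

Keep the thresholds derived from modern hazel, and enter each deposit in every period its age range touches. Confirm the imbalance by comparing the fractions of rich and poor deposits classed as suitable, once for presences and once for absences.

Present the full dataset first. Then tighten the requirement species by species towards ten, showing counts and prevalence, until either class gets thin. Base the paper on whether the models keep their order, emphasising sensitivity, F2 and Sørensen. Check for overprediction against modern fit, fossil TSS and AUC, and a map with hazel everywhere.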